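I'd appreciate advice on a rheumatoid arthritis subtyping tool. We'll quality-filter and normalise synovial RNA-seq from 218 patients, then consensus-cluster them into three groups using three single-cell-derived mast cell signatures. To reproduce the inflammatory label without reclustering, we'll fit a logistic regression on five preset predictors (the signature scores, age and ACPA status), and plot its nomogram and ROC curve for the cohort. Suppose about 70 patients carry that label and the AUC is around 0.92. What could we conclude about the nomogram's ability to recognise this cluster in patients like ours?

Let's draw the path from data to label. The three mast cell signatures define the clusters, and their scores then go into a regression that predicts one cluster. We should expect a high AUC, because the predictors largely built the outcome. That circularity would matter if we claimed independent evidence for a biological subtype. Our aim, though, is to reproduce the assignment without reclustering, and for that the defining scores are exactly the right inputs.

Next we ask whether fitting and evaluating on the same patients flatters the result. We have about 70 labelled patients, 148 others and five preset predictors, giving 14 events per predictor with no variable search. With a signal this strong, we'd expect optimism of roughly 0.01 to 0.02 in AUC, whereas it would take something nearer 0.1 to change our reading. Ordinary sampling uncertainty is larger than that likely bias, with a rough 95% interval of 0.87 to 0.97. The fitted probabilities may be slightly too extreme, and bootstrapping the regression would estimate the shrinkage needed and provide a calibration curve, which the ROC curve doesn't supply.

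So we can conclude that the nomogram recognises this cluster well, with an AUC probably around 0.90 to 0.91 in similar patients whose tissue is processed and scored on the same scale. It would rank a cluster member above a non-member about nine times in ten. That makes it a reasonable, so far internally assessed, substitute for reclustering, while any value for prognosis or treatment choice would need outcome data.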